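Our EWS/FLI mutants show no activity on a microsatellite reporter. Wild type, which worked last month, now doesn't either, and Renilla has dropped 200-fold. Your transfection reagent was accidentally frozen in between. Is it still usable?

Probably not, and I would replace it. Freezing can ruin lipid-based reagents, and losing both wild-type activity and 200-fold of your Renilla signal points to failed transfection. Some formulations tolerate freezing, so check the storage instructions for your product. These runs tell you nothing about the mutants yet.

To confirm, transfect a trusted GFP plasmid using the frozen and a fresh vial side by side, with cells at 70 to 80% confluence and about 500 ng DNA per well of a 24-well plate. Include wells with wild type, reporter and Renilla, and check at 24 to 48 hours. If only the fresh vial works, discard the old one, since adding more is unlikely to give reliable results.

If GFP looks good but Renilla stays low, make fresh Renilla substrate, as coelenterazine oxidizes readily, then check the reader settings and Renilla plasmid. A lysate frozen from last month would test detection in minutes. If neither vial delivers GFP, thaw early-passage cells, test for mycoplasma and make sure you are forming complexes in serum-free medium.

Once wild type works again, repeat the mutants alongside it and confirm their expression by western blot. It is also worth checking the repeat length in any new reporter prep, because GGAA microsatellites can contract in bacteria. If you are testing EWS-domain mutants on an isolated repeat, run a native NR0B1 promoter reporter (about 1.6 kb, including the repeat) alongside it, since the repeat alone can miss residual activity. How often that happens is unclear, and the native promoter can overstate function, so check endogenous targets before making a final call.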